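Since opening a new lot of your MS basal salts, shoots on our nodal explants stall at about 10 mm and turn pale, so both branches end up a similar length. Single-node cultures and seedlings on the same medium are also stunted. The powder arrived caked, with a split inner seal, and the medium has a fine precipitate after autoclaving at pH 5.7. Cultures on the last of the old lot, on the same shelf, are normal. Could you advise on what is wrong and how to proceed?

The new container has most likely been spoiled by moisture entering through the split seal, so please stop using it. MS salts absorb water readily, and damp powder can form insoluble iron and calcium phosphates and no longer weigh out uniformly. Loss of available iron would fit both the precipitate and the pale, stalled shoots. A manufacturing fault is also possible, but either way your normal cultures on the old lot point clearly to the powder.

Please send us the product and lot numbers, your order reference and photographs of the seal, powder and medium, so that we can pursue a replacement from a different lot and investigate this one. Keep the container in case it is needed for testing. Drying the powder, filtering the medium or adding iron will not reliably restore its composition.

In the meantime, use any remaining old lot for your most valuable cultures. If that runs out, borrow from another lot or prepare MS from individual stocks, keeping the calcium and iron EDTA stocks separate from the rest. Transfer affected material that you need to keep onto good medium, recutting the explant bases. New growth should be greener within one to two weeks.

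Please exclude the branching data collected on this lot and restart with fresh explants from healthy plants. Because single nodes and seedlings are also stunted, the similar branch lengths reflect poor growth and cannot be read as reduced competition between buds.

For a quick confirmation, dissolve each lot in the same water at the label rate, about 4.3 g/L, without sugar or agar. Adjust to pH 5.7 and autoclave them together. Cloudiness in only the new lot implicates the powder, while cloudiness in both is a reason to check the water, pH meter and autoclave cycle too. When the replacement arrives, test it with a plate of seedlings, store it tightly closed as labelled, and let it reach room temperature before opening to prevent condensation.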